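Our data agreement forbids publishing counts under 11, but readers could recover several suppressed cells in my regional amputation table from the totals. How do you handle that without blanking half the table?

I would coarsen the table first, then use secondary suppression on whatever small cells remain. Pooling three to five years, or merging sparse age bands or neighbouring regions, usually removes most of the problem. Keep major and minor amputations separate if you can, since they mean different things clinically.

- Make sure every row or column with a suppressed cell has at least two. Choose small partners, ideally in rectangles, so each extra blank protects in both directions.
- Let software choose the pattern. Tau-Argus or the R packages sdcTable and GaussSuppression can do this while keeping the loss small.
- Audit the possible range of each hidden cell. Two cells known to be between 1 and 10 that sum to 20 are both exposed, so use the same symbol for primary and secondary suppressions.
- Hide the matching rates and percentages, which give counts back when denominators are known.

If that still costs too much, drop the subtotals doing the damage, provided they are not published elsewhere. Another option is to suppress the small cells and round all other counts and totals to the nearest five, calculating rates from the rounded figures. That needs the same audit and your data provider's agreement, so ask at the same time whether zeros may be shown.

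Before release, check related tables and earlier editions together, as subtracting one from another can undo the protection.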